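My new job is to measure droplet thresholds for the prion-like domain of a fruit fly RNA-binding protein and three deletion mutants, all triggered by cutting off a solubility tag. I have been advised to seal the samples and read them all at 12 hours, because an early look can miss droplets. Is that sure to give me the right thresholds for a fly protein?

No, it isn't sure, but it is the right default. Purified FUS prion-like domain can stay clear for about 10 hours after cleavage at 20°C and then condense, so I can't equate early clarity with being below threshold. For my fly domain the lag is unknown, and 12 hours is a first setting that gives apparent thresholds.

I'll seal all four concentration series right after adding protease, verify cutting in spare aliquots, and image after 12 hours at 20°C.

Since this is a different protein, I'll also take a concentration that condenses late, cleave a fresh portion, and add a trace of existing droplets to half of it. Then I'll compare the halves for two hours. Seeds that don't grow would send me to check cleavage, oxidation and evaporation. Slow nucleation is the likely cause of such a delay, so I expect prompt growth only in the seeded half. With that result I'll keep the long incubation and report all four thresholds as 12-hour values.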